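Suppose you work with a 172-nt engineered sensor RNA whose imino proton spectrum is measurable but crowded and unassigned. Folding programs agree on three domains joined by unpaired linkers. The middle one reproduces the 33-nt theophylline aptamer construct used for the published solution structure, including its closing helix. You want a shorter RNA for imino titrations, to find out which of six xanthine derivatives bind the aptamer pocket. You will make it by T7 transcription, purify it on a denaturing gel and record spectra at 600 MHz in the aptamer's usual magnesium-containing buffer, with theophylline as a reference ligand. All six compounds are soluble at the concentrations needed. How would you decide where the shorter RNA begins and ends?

The middle domain reproduces a 33-nt construct that folded well enough by itself to give a solution structure, and the predicted linkers separate it from its neighbours. The question concerns the pocket, so the other domains would mostly add overlap.

An imino peak reports a proton protected from exchange with water, whatever provides that protection. Binding should create peaks as the core orders, but so could new pairing by leftover linker nucleotides. That argues against keeping flanks as a safety margin. Trimming into the closing helix could instead erase peaks through fraying and weaken the pocket, while lengthening it offers little when the original helix already sufficed.

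Transcription gives me no reason to move the ends, since the published construct starts with guanosines suitable for T7. An untemplated nucleotide at the far end could double terminal resonances, but it would lie away from the pocket, and the gel should remove most such products at this length. A duplex formed from two hairpins would give similar stem peaks, although heating and snap cooling dilute RNA before adding magnesium should favour the monomer.

Magnesium and pH also alter protection, but both stay constant in matched buffer. The xanthines carry their own exchangeable protons, which should be largely invisible when free, so a new ligand peak would itself suggest binding. Stacking on a helix end should mainly shift terminal signals, unlike the core changes expected with theophylline. Insolubility, which could have hidden a binder, is already excluded.

I would make exactly the published 33-nt RNA, beginning and ending at the outer pair of its closing helix, with no linker residues. My one check would be to run theophylline first and confirm that the bound spectrum matches the pattern for that construct, before comparing the six derivatives against it. I am very confident in these boundaries, although affinities in the complete sensor may differ.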